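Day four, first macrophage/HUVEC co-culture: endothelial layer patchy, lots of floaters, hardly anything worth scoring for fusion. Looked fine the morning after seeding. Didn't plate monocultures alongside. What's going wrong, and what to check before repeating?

My first suspect is the medium, as HUVECs decline over a few days in RPMI or DMEM without endothelial supplements. Without monocultures, though, you can't yet separate that from macrophage-mediated damage. Check these in order:

1. Was it complete endothelial medium, and was it changed? For survival, use EGM-2 or equivalent, add M-CSF at about 25 ng/mL, and feed every 48 hours, though rich medium may suppress fusion.
2. Were the macrophages too numerous or activated? Inflammatory macrophages can strip endothelium. Start around one per five HUVECs and wash out any LPS or interferon gamma.
3. Was the monolayer robust? Use HUVECs below about passage six on gelatin or fibronectin, and let them reach confluence first.
4. Is there contamination? Inspect the current wells at high power and test for mycoplasma.

Before discarding the plate, stain for VE-cadherin and CD45 to see which cells survived. CD31 won't separate them reliably, as macrophages can express it.

Then run a small pilot with each cell type alone and both together, in your original medium and in endothelial medium, imaging daily. HUVECs failing alone only in the original medium implicates the medium, while failure in both points to the cells or coating. If only the co-cultures fail, reduce the macrophages and score at 24 to 48 hours.

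Let a third set attach overnight in serum, then wash and switch to serum-free DMEM with 1% BSA. Serum withdrawal favors macrophage fusion with rodent lymphatic endothelium, but may simply kill HUVECs, so score viability and fusion daily. Engulfed dead cells mimic hybrids, so require both labels throughout the cytoplasm and multiple intact nuclei.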